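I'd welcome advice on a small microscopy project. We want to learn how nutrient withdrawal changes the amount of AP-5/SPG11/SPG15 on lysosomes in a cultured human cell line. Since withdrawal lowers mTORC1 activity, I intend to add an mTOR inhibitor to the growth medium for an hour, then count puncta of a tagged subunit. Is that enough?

You would wrongly conclude that withdrawal removes the complex. In cultured human cells, starvation recruits it to lysosomes, whereas Torin1 or rapamycin drives it below the fed baseline.

Treat these as separate perturbations. Alongside fed controls, give one set 250 nM Torin1 in medium, and wash another three times before starving it in PBS with calcium and magnesium. After 1 h at 37°C, stain your subunit together with mTOR, which starvation releases and the drug leaves on lysosomes. Count puncta at a common threshold, and base your withdrawal conclusion on starved versus fed cells.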